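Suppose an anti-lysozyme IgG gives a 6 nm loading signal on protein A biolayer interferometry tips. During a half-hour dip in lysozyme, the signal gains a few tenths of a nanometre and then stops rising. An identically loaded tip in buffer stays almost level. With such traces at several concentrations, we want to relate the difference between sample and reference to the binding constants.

Start with what subtraction assumes: both tips lose antibody equally fast. Yet some antibodies detach from protein A faster after binding antigen, so complexes need their own release rate, kloss.

First, write the gain. At antigen concentration C, simple binding adds αRm, where Rm is the loss-free amplitude and α = 1 − exp(−(kon·C + koff)t).

Second, count the losses. Taking α as the approximate share of antibody in complexes, a load L loses αL(1 − exp(−kloss·t)) by that route. The remainder loses (1 − α)D(t), where D(t) is the reference's decline.

Third, subtract the reference, which adds D(t) back. Collecting terms gives

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)].

Fourth, compare sizes. Here D is nearly zero and L dwarfs Rm. Shedding only 5% of 6 nm costs 0.3 nm, comparable to the entire lysozyme response. Growing α and a shrinking bracket can therefore mimic equilibrium, probably exaggerating the observed rate. Dividing by the reference's remaining fraction, which is almost one, repairs nothing.

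The equation also supplies the decisive test: once binding slows, continued loss must turn the curve downward. Put equally loaded tips into the strongest lysozyme solution, an unrelated protein, and buffer, and test lysozyme on an unrelated antibody. Watch the raw signals for as long as two hours. If only the matching pair falls faster than the reference, infer induced release. A drop below the reference strengthens the case, though release can occur without one.

In that event, obtain the constants from antibody attached covalently to amine-reactive tips. The equation is approximate and its fit varies with starting values, so use it only comparatively, fixing koff from the covalent data. Even with no downturn, verify shapes and constants covalently before trusting these long runs. The effect has been examined in few antibodies, so each new pairing needs its own check.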